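An antibiotic hunter would naturally assume that a well of glowing test bacteria holds no producer. But when those bacteria are added in agar, they can die above a producer and survive around the edge, probably because the compound hardly travels through the gel.

Similarly, a transporter can seem to tolerate chemical modification of its inner face, when the membrane has simply admitted too little reagent. Adequate detergent reveals the full inhibition. Both readouts are trustworthy only as far as the agent travels.

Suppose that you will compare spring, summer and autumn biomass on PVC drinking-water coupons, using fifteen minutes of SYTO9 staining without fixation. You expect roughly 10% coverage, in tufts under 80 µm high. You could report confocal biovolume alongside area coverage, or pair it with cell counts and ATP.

The dye must cross a tuft as those agents cross gel or membrane. It probably does so poorly, for even these small, scattered tufts can look hollow. Four- to tenfold growth can then pass as no seasonal change, and coverage is also unreliable at high biomass. Detergent would disturb the film, so choose the paired assays.

1. Cut each coupon into an imaging piece and an assay piece.
2. Check the largest tufts for dark cores in XZ and YZ each season.
3. Sonicate the assay piece for about three minutes in filtered, dechlorinated water, scrape, rinse and pool.
4. Determine cells and intracellular ATP per area, and use these to compare seasons whenever cores are dark.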